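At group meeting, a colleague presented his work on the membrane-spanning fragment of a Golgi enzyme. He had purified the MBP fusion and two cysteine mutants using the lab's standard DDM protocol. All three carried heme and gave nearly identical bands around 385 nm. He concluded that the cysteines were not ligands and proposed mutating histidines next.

His conclusion is premature. Detergent can break a cysteine-iron bond without releasing heme, so his wild type may already behave like a mutant. He should repurify it in fresh Triton X-100, using 1% to solubilize and 0.1% afterward, beside a DDM preparation from the same membranes. If Triton reveals bands near 370 and 450 nm, suggesting two thiolates, he should repeat the mutant comparison there and report both conditions. The effect has little documentation and is not universal, but this check should precede any new cloning.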